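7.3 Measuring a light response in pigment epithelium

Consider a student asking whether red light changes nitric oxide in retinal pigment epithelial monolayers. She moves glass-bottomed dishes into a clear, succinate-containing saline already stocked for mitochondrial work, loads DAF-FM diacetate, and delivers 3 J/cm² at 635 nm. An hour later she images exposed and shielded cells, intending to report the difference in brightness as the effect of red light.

Such a difference arises from light acting on cells supplied with a particular fuel. With succinate, expect exposed cells to be about a fifth dimmer. With pyruvate, expect them to be somewhat brighter, and without substrate, expect no change. Her result therefore cannot be generalized beyond her saline.

She should make buffer with 8 mM sodium pyruvate her default and run succinate and substrate-free buffers alongside it, comparing each with its own shielded control. This also checks that the pattern holds in her cultures, since support comes from a single cell line, wavelength and dye.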